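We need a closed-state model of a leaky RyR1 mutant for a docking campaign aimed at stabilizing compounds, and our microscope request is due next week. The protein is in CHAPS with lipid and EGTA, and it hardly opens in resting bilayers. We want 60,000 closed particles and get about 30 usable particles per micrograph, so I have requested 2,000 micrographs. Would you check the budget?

Base the request on a pilot measurement of the closed fraction, with wild type prepared alongside. Your calculation assumes that every particle is closed. Yet CHAPS with lipid can activate a sensitized mutant, leaving it mostly open even when wild type stays shut.

This week, compare both proteins in bilayers with 2 mM ATP at 40 nM free calcium. Unlike resting recordings, this can reveal sensitization. If the mutant responds much more strongly, expect that closed particles may be scarce. Not all mutants behave this way, and the evidence is limited, which is why you need the pilot.

Match detergent, buffer, support and processing, and interpret the fractions against wild type, checking that they rank as the stimulated recordings do. Then divide the particles required by the product of usable particles per micrograph and the closed fraction. If one fifth were closed, you would need 60,000/(30 × 0.2), or 10,000 micrographs, plus a margin for poorer resolution.

If no usable closed class appears, try calcium-free calmodulin in both samples. Confirm closure from the inner helices and gate radius before docking anything.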